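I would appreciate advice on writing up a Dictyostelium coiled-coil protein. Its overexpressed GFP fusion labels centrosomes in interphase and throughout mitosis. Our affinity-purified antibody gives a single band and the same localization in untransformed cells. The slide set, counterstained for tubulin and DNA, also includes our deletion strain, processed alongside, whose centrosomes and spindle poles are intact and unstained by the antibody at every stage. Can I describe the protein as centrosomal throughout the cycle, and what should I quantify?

Yes, and your existing slides should be enough. Matching fusion and antibody patterns can mislead when overexpression prolongs a protein's stay and the antibody separately recognizes some permanent component. Your deletion strain retains its centrosomes but loses the staining at every stage. The signal in untransformed cells therefore reports your protein at its native level, and you can proceed with ordinary staged immunofluorescence.

1. Image parent and deletion cells with identical settings. Collect stacks that cover the whole centrosome or both poles, and avoid saturating the detector.
2. Select cells using only the tubulin and DNA channels, so that bright antibody staining does not influence which ones you include.
3. Assign each cell to interphase, prophase, metaphase, anaphase, telophase or cytokinesis. Mitotic cells are uncommon, so search deliberately until every stage is represented.
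4. Locate each centrosome from the tubulin image, measure the integrated antibody signal around it, and subtract nearby cytoplasmic background. Treat the two poles of a spindle as belonging to one cell.
5. Use the deletion cells to set the threshold for a positive signal, and apply that threshold consistently to the parent.
6. For each stage, report the positive fraction, mean intensity, standard deviation and number of cells. State how many independent preparations contributed.
7. Show representative parent and deletion images with the same display range. Include the GFP fusion as supporting material, and rest the conclusion on the genetically validated staining.

If the measurements bear out what you see, write that the endogenous protein is present at the centrosome at all stages examined. That is a reasonable result for a structural component, and you do not need to construct another strain to support it.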